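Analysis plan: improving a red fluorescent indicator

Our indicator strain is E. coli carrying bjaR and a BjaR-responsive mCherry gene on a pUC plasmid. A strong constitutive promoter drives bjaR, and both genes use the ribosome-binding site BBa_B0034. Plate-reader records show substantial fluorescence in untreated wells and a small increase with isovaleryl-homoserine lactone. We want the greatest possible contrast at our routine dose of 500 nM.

The primary comparison will test a hundredfold cut in BjaR translation. This design probably makes enough surplus activator to fire the promoter without ligand and hold down induced output. A medium-strength site could leave much of that surplus intact.

We will first delete bjaR. If the leak persists, work will move to the reporter promoter or readthrough. Otherwise, we will compare the parent with bjaR behind BBa_B0033, both with and without an inefficient start codon. The mCherry gene will keep BBa_B0034.

Background-corrected fluorescence per optical density will be fitted against dose c as S = b + (a − b)c^h/(EC50^h + c^h), with h as the Hill coefficient. We expect a much lower baseline b, possibly a higher plateau a, and a higher midpoint EC50. Evidence across strains is thin, so each will be examined separately.

We will adopt the construct with the largest S(500 nM)/b, provided that EC50 × 19^(1/h) does not exceed 500 nM. Ratios whose baselines are indistinguishable from autofluorescence will be flagged as unreliable.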